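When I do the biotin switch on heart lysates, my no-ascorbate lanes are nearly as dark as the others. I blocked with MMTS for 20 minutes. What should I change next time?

Incomplete blocking is my best bet. Twenty minutes can be enough, but only with fully denatured protein. Dilute to 0.5 to 0.8 mg/mL in HEN buffer (250 mM HEPES, 1 mM EDTA, 0.1 mM neocuproine, pH 7.7), add SDS to 2.5% and fresh MMTS to 20 mM, and heat at 50 °C for 30 minutes with frequent vortexing. Keep DTT and mercaptoethanol out, since they reverse the block.

In the same run, include a lane without either ascorbate or biotin-HPDP:

- If bands persist there, especially near 75 and 130 kDa, you are seeing the naturally biotinylated carboxylases abundant in heart. Preclear with streptavidin agarose before labelling.
- If the background needs biotin-HPDP, thiols are escaping the block or being exposed afterwards. Work in dim light, because light cleaves nitrosothiols, and switch to 40 mM N-ethylmaleimide if it persists, since that blocks irreversibly.

Also include lysate treated with 100 µM fresh S-nitrosocysteine for 15 minutes before blocking, processed with and without ascorbate. If that pair barely differs despite a clean background, wash the acetone pellets more thoroughly to remove MMTS and label for an hour with fresh 20 mM sodium ascorbate.

If the positive control works but your samples still match their controls, endogenous nitrosation may be too low for a whole-lysate blot, so pull down the labelled proteins and blot for your target.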